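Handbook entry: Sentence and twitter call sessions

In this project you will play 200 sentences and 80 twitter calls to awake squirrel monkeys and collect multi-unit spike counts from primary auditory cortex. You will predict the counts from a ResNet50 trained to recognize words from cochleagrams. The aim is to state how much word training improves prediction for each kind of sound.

1. Create default-initialized ResNet50 controls, using several seeds as a precaution. Avoid shuffling trained weights, which lowers control scores and exaggerates training's benefit, particularly for calls. This is established only for this architecture and species.
2. Load no trained weights, biases or normalization statistics, since all three carry learning.
3. Keep preprocessing and readout fitting identical, so that only training differs.
4. Fit a linear model to a finely resolved cochleagram, to show what the acoustics alone predict.
5. Report that baseline alongside the trained score minus the mean control score, separately for sentences and calls.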